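When a mouse starts running, its cortex can brighten under a cleared skull even if it carries a fluorescent protein that ignores calcium. Blood absorbs the light, and narrowing vessels possibly let more through. The flash is easily credited to neurons.

In gels made with tissue matrix, rising fluorescence is supposed to report crosslinking. The matrix's native fluorescence falls during the reaction, perhaps from oxidation, and hides part of the rise. Both measurements depend on the surrounding material as well as the target.

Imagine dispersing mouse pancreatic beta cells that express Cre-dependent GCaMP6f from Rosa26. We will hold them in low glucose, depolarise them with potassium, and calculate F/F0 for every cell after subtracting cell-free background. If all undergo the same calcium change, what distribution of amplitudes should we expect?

Match the parts first.

| Case | Target | Other contributor | Error |
|---|---|---|---|
| Cortex | Calcium signal | Blood | False activation |
| Gel | Crosslinks | Matrix glow | Understated reaction |
| Beta cell | GCaMP signal | Autofluorescence | Possibly understated response |

The last contributor needn't change with time, since it only has to occupy much of F0. Expect one cluster if the indicator dominates every baseline. Otherwise, expect a low tail that could be mistaken for a sluggish subtype.

Remember that F/F0 can fail to cancel expression. In TH-Cre chromaffin cultures, barely fluorescent cells respond with normal timing but roughly sevenfold smaller ratios, probably through such dilution. Beta cells need their own check. Plot amplitude against resting brightness at identical settings, compare time to peak and half-width, and measure reporter-negative cells. If small ratios accompany dimness and ordinary kinetics, stain for GFP and report those cells separately before proposing different physiology.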